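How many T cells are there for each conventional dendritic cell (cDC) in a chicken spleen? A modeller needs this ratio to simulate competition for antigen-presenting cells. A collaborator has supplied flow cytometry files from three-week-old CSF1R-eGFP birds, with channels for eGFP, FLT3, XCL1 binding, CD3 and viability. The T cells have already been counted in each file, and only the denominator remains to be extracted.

The green channel here records transgene activity, which is a separate quantity from CSF1R protein. Around a fifth of splenic cDCs have full surface CSF1R yet little or no eGFP.

Suppose a file contains D cDCs and T T cells, and a fraction p of the cDCs are green. The true ratio is R = T/D. Starting from an eGFP gate leaves pD cDCs, so:

Apparent ratio = T/(pD) = R/p.

With p near 0.8, the model would assign each cDC about 25% too many T cells. A fixed correction is unsafe because p is thinly documented and may vary.

However, both the pD green cells and the (1 − p)D others are FLT3-high and bind XCL1 through XCR1. Gating on those properties gives pD + (1 − p)D = D, and p cancels.

Therefore, plot FLT3 against XCL1 binding for all live singlets. Count the distinct FLT3-bright cluster above the XCL1 fluorescence-minus-one boundary, and divide T by that count. Afterwards, read eGFP inside the cluster to learn each bird's p.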